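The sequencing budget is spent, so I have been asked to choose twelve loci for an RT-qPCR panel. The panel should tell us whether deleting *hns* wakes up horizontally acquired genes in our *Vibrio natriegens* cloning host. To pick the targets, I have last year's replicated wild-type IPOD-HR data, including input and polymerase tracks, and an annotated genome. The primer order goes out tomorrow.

A panel drawn from the twelve highest domains could suggest that the deletion does little, simply because I assayed the wrong genes. Silencer complexes can be underrepresented at the interphase. In *V. cholerae*, acquired AT-rich DNA overlapping H-NS often gives long negative stretches, while the positive class has more GC and an excess of metabolic genes.

Before choosing primers, then, I need two domain sets. I'll run our caller normally, then on scores multiplied by −1 with newly computed thresholds. Negative candidates must already be depleted relative to input without polymerase subtraction, or I might waste wells on highly transcribed genes. All candidates need low polymerase, reproducibility and sound unique input coverage.

Length-preserving permutations will show which set is enriched for AT content and mobile elements. That set gets most of the wells, and the other gets a few. I expect the negative set to lead, but that is an inference from another species.

I'll spread targets across separate domains and read each transcript individually, since only some may increase in the mutant.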